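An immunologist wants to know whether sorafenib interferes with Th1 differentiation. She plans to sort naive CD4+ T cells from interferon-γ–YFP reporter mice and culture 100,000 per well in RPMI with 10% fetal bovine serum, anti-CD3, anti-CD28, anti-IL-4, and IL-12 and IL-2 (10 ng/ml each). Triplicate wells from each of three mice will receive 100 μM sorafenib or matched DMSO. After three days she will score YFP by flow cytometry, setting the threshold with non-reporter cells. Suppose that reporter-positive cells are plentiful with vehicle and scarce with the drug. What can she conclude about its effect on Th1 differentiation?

My eye goes first to the dose. Sorafenib commonly impairs proliferation and survival of cultured cells at roughly 5–20 μM, and at higher concentrations it damages mitochondria as well as inhibiting many kinases. She would be using 100 μM for three days on freshly sorted naive cells that must activate and grow before they can report anything.

Could serum protect them? Sorafenib binds protein heavily, but 10% serum offers far less binding capacity than plasma, and those toxic concentrations already refer to serum-containing medium. Some drug may precipitate, but I would still expect most cells to die.

Dead cells never turn on YFP, or they leak it, and neither matched DMSO nor a non-reporter threshold distinguishes that from blocked differentiation. Even gating on survivors would probably leave me looking at damaged cells that never divided.

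I think she can conclude nothing specific about Th1 differentiation, because toxicity is the likeliest explanation for the scarce positives. I would titrate from about 0.1 to 10 μM, adding a viability dye, absolute live counts, a division-tracking dye and CD25 staining. Lower YFP and T-bet among live, activated cells matched for division number, at a dose that preserves survival, would support real interference with differentiation.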